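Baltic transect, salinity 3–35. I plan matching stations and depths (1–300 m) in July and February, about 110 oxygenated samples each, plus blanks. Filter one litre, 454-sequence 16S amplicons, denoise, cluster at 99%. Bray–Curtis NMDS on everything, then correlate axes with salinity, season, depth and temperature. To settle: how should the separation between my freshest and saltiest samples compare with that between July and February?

The freshest and saltiest samples should separate more than July and February do. Going from salinity 3 to 35 replaces much of the community, with freshwater-related Actinobacteria and Betaproteobacteria giving way to marine Alpha- and Gammaproteobacteria. Few 99% clusters will be abundant at both ends, so Bray–Curtis dissimilarity should approach its maximum. Season shifts abundances strongly, but leaves more taxa shared.

Could pooling depths produce that ranking artificially? Deep Baltic water is saltier and has its own communities, so some depth signal will run along the salinity axis. To reverse the answer, though, the salinity contrast would have to come mainly from comparing shallow with deep water. Here, surface samples alone span most of the range. Both months also share stations and depths, and sampling only oxygenated water excludes the very different anoxic communities. Deep samples will soften the average seasonal difference, but even at the surface it is unlikely to exceed near-complete replacement.

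I therefore expect salinity to define the main gradient, with a smaller July–February split that is clearest near the surface.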